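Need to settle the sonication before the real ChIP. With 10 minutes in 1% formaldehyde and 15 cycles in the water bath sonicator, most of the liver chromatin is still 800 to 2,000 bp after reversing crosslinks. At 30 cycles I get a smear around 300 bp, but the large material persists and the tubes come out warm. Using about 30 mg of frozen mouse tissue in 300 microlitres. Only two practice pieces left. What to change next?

I'd change the sample preparation and cooling before adding cycles. A 300 bp smear alongside persistent large material suggests that some chromatin shears well while the rest is trapped in clumps or unlysed nuclei. Your sample is probably too concentrated as well.

Use one practice piece as follows.

- Mince it finely while barely thawed, fix in 1% formaldehyde for 10 minutes at room temperature, and quench with 125 mM glycine. Small pieces fix more evenly.
- Wash, Dounce in cold hypotonic buffer with 0.5% NP-40 and protease inhibitors, pass through a 70 micron strainer and pellet the nuclei. Check under the microscope that they are free of clumps.
- Resuspend in 600 to 900 microlitres of 50 mM Tris pH 8, 10 mM EDTA and 1% SDS for 10 minutes. Keep it cool without precipitating the SDS, and plan to dilute tenfold for the IP.
- Divide into equal aliquots of 100 to 200 microlitres in the recommended tubes, and compare 10, 15, 20 and 30 cycles of 30 seconds on and 30 off. Keep the bath at 4°C, rechilling every five cycles if necessary, because heat damages epitopes and reverses crosslinks.

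Save a little of each sample unspun, then clear the rest at 16,000 g for 10 minutes. Treat both with RNase A, reverse overnight at 65°C, digest with proteinase K and purify before running the gel. Liver RNA can mimic a nicely sheared smear, while incomplete reversal makes DNA run large.

If the large material disappears on spinning and most of the DNA stays soluble, you can proceed. Choose the fewest cycles giving mostly 200 to 600 bp, and keep the tissue concentration, volume and tubes identical for the real experiment.

If it stays large in the supernatant, use the last piece to compare five and ten minutes of fixation. Should that fail, borrow a focused sonicator or, for histone marks, use MNase followed by brief sonication.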